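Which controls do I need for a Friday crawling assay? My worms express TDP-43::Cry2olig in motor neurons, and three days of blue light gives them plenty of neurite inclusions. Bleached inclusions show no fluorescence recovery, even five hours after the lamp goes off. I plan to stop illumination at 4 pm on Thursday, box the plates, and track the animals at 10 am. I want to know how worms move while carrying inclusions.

Best answer: Change the timing first, so that illumination ends at 10 am on Friday. These inclusions can stay immobile through six dark hours yet dissolve at around twelve. After your eighteen-hour gap, expect mainly nuclear fluorescence. Photobleaching cannot warn you, because material with a six-hour half-life loses only about 0.2% during a one-minute recording.

Track immediately, finish within six hours, and image siblings to confirm that inclusions remain.

Results differ between labs and the twelve-hour figure is rough, so measure your strain's window. Image at 0, 1, 6, 12, 16 and 24 dark hours, with Cry2olig-only worms alongside. Use fresh animals each time, since blue imaging light can restart clustering. Count inclusions in the first 20 micrometers of neurite and calculate R(t) = [N(t) − D(t)] / [N(0) − D(0)], where N and D are the illuminated and age-matched unlit means. Book future assays while R is near one.

For behavioral controls, use your strain kept dark, because the fusion itself impairs movement, and illuminated Cry2olig-only worms, which can crawl slightly abnormally.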